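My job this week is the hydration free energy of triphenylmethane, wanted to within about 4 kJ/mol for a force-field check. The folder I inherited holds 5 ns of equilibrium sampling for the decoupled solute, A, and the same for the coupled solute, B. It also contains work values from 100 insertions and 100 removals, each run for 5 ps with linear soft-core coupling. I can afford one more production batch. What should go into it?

Run the batch with soft-core enveloping distribution sampling, making s negative and sliding the offset between the end-state means. Three rings displace plenty of water. Repeating the old protocol would only buy me more trajectories in which that water escapes late and dissipates work.

I'll first extract ΔU = U_B−U_A from the equilibrium runs, with the switching energy definitions, to get means μ and standard deviations σ. My settings follow:

E = (1−λ)μ_A + λμ_B

s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B)

U = U_A − (kT/s) ln[1−λ + λexp(−s(ΔU−E)/kT)]

Could I use the usual positive s? No, that would weaken coupling precisely when water is in the way. Negative s pushes harder then, dragging ΔU toward E.

I'll try α = −10 and adjust it by pilot dissipation, with the inherited runs as my baseline. Insertion should improve most. If forward and sign-reversed backward work histograms hardly meet, I'll move to 10 ps.

Two bookkeeping details remain. The work has to count the changing offset, and I must add E(1) after applying the Bennett acceptance ratio.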